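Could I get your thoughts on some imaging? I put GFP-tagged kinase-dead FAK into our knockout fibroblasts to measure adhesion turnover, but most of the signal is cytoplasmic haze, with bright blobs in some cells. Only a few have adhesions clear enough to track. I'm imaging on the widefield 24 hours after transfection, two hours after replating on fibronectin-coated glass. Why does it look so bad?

It looks like overexpression. Adhesions have limited binding sites for FAK, so the excess fills the cytoplasm and aggregates in the brightest cells, and widefield adds out-of-focus light on top. The mutation is unlikely to be responsible, because targeting depends mainly on the FAT domain.

Check your existing images first. If the trackable cells are the dimmest, that's your answer. I'd then make these changes:

- Use a fifth to a tenth as much plasmid, topped up with empty vector, and choose cells that are barely green. For consistency, make a stable pool and sort for low GFP.
- Use TIRF if you can, since it removes most cytoplasmic background. Spinning disc is next best. On widefield, use a high-NA oil objective and phenol red-free medium.
- Compare two hours with four hours after plating on 10 µg/ml fibronectin, since cells still spreading can have small, faint adhesions.

Run wild-type GFP-FAK alongside, and fix a dish of each for paxillin staining. Clear paxillin adhesions beneath hazy GFP point to excess protein, while poor adhesions in both suggest coating or cell health. If only the mutant aggregates at matched low brightness, sequence the plasmid.

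For the turnover measurements, consider tracking low-level mCherry-paxillin every 30 to 60 seconds for an hour. That also lets you measure the knockout cells with the same marker.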